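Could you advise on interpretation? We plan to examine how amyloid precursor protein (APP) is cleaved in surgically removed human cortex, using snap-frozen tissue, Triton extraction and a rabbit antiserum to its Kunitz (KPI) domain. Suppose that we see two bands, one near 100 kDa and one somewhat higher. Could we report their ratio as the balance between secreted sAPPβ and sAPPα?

You would be naming two molecules from their sizes, with a reagent that also sees their relatives. Different species often coincide on one scale, and expectation then supplies the label. An infection marker in beer, for instance, has exactly the mass of a well-known plant compound, yet its fragments show it to be an isomer.

Your doublet invites the same mistake, and you could report extensive β-cleavage from a band containing no sAPPβ.

Anti-KPI can give a cortical band near 100 kDa that neither sAPPα nor sAPPβ cleavage-specific antibodies recognise. It could be immature APP or the related APLP2, though the evidence is slim. Co-probe with mouse anti-sAPPα, run anti-sAPPβ in parallel lanes, and quantify only the upper KPI band that aligns with their signals. It may hold both fragments plus full-length APP, so call it pooled APP-KPI. To compare cleavage between samples, measure each cleavage-specific antibody's upper band separately.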